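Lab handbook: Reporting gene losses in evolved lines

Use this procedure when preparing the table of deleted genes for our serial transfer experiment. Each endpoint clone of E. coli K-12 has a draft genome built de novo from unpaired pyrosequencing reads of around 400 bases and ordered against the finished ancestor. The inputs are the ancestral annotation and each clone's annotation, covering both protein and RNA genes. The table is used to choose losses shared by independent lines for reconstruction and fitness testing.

1. Annotate the ancestor and clones with the same tRNA predictor, so that software differences do not appear as deletions.
2. Mark every ancestral tRNA in an rRNA operon or a repetitive tandem array about a read long or longer. These loci break contigs and often disappear completely, leaving an intact clone with only about half of its 86 tRNA genes in the draft.
3. Align each draft to the ancestor and enter marked genes missing at contig breaks as "unresolved". Do this even when no copy remains, because arrays tend to vanish whole. Simple subtraction of gene lists would report dozens of false deletions.
4. Do not count shared absences at these breaks as parallel evolution. Every line has the same repeats and suffers similar assembly losses.
5. Search the unplaced contigs, because ordering can discard short pieces.
6. Investigate isolated tRNAs missing from unique sequence, since repeats do not explain them.
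7. Before reconstructing an unresolved loss, test it by PCR across the locus or with spanning reads. Deeper sequencing of the same library will not settle it.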